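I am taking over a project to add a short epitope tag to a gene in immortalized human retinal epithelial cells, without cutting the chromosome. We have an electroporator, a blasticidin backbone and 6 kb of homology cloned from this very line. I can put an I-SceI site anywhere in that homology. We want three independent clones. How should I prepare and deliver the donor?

Mismatches between donor and target would be the usual concern, but our homology comes from these same cells.

What I really have to decide is whether the donor acquires its ends before or after entry. Ends stimulate recombination only if the molecule lasts long enough to use them, and an open molecule is probably more easily degraded along the way. If I digest in a tube out of habit, I may lose the few targeted clones available.

That penalty is known in electroporated fibrosarcoma cells, where pre-cutting costs about two thirds of the resistant colonies relative to intracellular cleavage, and targeting suffers too. I can only suspect it in retinal cells.

I will place the site about 1 kb from the tag, flanked by homology, because nearer edits seem to be lost more often, though the evidence is thin. My starting mixture will be 10 micrograms of circular donor and 13 micrograms of nuclear I-SceI expression plasmid in 0.8 mL. Beside it go pre-cut and uncut donor, topped up with empty vector. Unselected dishes of 500 cells will give plating efficiencies, and I will compare colonies per viable cell before choosing a route.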